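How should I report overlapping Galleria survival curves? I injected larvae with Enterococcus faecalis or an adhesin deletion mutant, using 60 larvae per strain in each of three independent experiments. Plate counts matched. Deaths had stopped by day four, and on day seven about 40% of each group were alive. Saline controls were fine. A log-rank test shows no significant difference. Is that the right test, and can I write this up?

Yes, the test is suitable, and you can write it up.

The thing to check before accepting a negative survival result is whether the challenge overwhelmed the animals. When the parent kills every insect, a slightly weakened mutant may do so just as quickly. In that case you would reduce the inoculum in threefold steps until a few survive the parent, and compare again there.

However, about 40% of your larvae outlived the parent infection, well after deaths had ended. Host defenses were already affecting the outcome, and a weaker strain had plenty of room to show later deaths or more survivors. A smaller inoculum is unlikely to help and would give you fewer deaths to analyze.

Plot the Kaplan–Meier curves, stratify the log-rank test by experiment, and treat larvae alive on day seven as censored. Give the measured doses, the timing of deaths and final survival. Add a hazard ratio with its confidence interval so readers can see how large a defect remains possible. Then state that no attenuation was detected after injection at this dose.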